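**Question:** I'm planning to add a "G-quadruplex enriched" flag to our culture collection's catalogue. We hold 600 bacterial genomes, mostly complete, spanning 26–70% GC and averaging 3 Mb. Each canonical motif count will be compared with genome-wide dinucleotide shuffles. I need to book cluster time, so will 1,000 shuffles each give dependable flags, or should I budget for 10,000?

**Best answer:** Your shuffles remove regional variation along with the motifs, so the score reflects both. Samples with more of an incidental trait then win, however often you repeat the calculation. In mouse blink training, for instance, random twitches counted as responses make weak learners seem to have bad timing.

For you, the incidental trait is G-rich patches, which throw up many motifs by chance. Smoothing them away sets the expectation too low. In low-GC genomes they often run for a kilobase or more, and most of your flags could depend on them.

Spend the time on a second null. Shuffle each 1-kb window separately, preserving dinucleotides, rejoin the windows in order, and scan both strands. Book about 1,000 randomizations per null, and set the flag from the local one.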